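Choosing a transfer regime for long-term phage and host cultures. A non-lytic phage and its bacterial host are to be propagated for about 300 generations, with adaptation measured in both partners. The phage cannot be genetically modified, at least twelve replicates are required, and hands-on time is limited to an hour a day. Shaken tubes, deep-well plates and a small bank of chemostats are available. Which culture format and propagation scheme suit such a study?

I would use shaken tubes with daily 1:100 transfers, moving 50 µl into 5 ml. At about 6.6 generations per transfer, that takes 45 days. Sixteen infected lines, six phage-free controls and a blank should fit within the hour.

The main risk is silent phage loss, because cured or resistant cells can take over while cultures look healthy. For a non-integrating filamentous phage, add about 1% uninfected ancestor at every transfer to sustain new infections: 50 µl of a 1:100 dilution of a similarly dense overnight culture grown from frozen stock. This adds gene flow and horizontal transmission, so supplement the controls too. An integrating phage may not need it.

The minimum fraction is unknown, so pilot several, including zero, for at least ten days and choose the lowest that holds titers steady. Spot-titer twice weekly, and freeze cells in 15% glycerol every five transfers, saving filtrates too. For a pilus-dependent phage such as M13, use 37 °C and moderate shaking to favor reinfection.

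If the pilot still loses phage, periodically restart each line from pooled phage-producing colonies, accepting the extra bottleneck. Passing filtrate onto fresh ancestral cells maintains phage more reliably, but prevents host adaptation, so it suits only a comparison arm.

Deep-well plates are better above roughly 24 lines, although aeration is poorer and phage spreads easily, so alternate cultures with blanks. Chemostats are worthwhile only if constant growth rate is essential, since wall growth and upkeep make twelve replicates difficult.

Measure adaptation by pairing ancestral and evolved phage with ancestral and evolved hosts, scoring host fitness and phage output. This requires phage-free evolved hosts, so confirm during the pilot that you can isolate cured clones.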